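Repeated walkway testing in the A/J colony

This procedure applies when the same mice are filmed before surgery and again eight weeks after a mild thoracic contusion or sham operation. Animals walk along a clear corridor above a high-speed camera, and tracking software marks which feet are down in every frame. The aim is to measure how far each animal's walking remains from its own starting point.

1. Track girdle support first: 100 × frames on the forepaws alone or hindpaws alone, both down, / all analyzed frames. Track four-paw support second. These capture shifts in weight bearing.
2. Treat step regularity and print position as descriptive. A/J mice start out abnormal on both, with regularity around 50%, so even paired measurements can miss an injury.
3. Compare changes with those in A/J shams, two-sided and adjusted for speed, because pace also affects support.
4. Pilot this against Basso scores, since the supporting evidence is limited and comes from different equipment.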